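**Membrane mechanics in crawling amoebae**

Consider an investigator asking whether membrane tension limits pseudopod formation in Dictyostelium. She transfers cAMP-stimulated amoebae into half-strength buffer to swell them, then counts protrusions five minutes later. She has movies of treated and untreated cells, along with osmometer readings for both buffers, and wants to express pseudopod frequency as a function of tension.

Osmometer readings cannot supply the tension axis, because cells can compensate for dilution. Stimulated HL-60 cells, for example, can hold tension and polarity at half their normal osmolarity, yet tighten and depolarize at one quarter. Membrane reserves and volume regulation are plausible but unproven explanations. The evidence is limited and laboratories disagree, so the effective dose for amoebae must be determined directly.

Prepare a dilution series with cAMP held constant. Taking volume V from osmolarity C₀ to C requires V(C₀/C − 1) of water. Inspect the cells, treating persistent fronts as a hint of compensation.

Next, pull tethers by atomic force microscopy from the same cells before and five minutes after treatment. Accept only single breakage steps occurring within 15 seconds. Each step F gives an apparent tension of F²/(8π²B), where B is a bending rigidity appropriate to that membrane.

Count pseudopods at the smallest dilution that repeatably elevates force. Finally, confirm the effect by substrate stretching, since added water alters more than tension.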